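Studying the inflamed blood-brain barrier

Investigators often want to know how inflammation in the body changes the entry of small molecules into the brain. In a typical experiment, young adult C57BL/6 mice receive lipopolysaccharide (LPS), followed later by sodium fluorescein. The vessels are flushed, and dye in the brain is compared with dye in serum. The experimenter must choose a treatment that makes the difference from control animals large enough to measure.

It is natural to inject once and increase the amount until leak appears. Yet there may be no single dose that is both effective and survivable. Even in the evening, 3 mg/kg tends to admit little extra dye, whereas 5 mg/kg brings deaths along with some leak.

The better course is to repeat a smaller dose. Give 2 mg/kg of E. coli O55:B5 LPS intraperitoneally at ZT13, one hour into the dark phase of a 12-hour light/dark cycle, and again the next evening. Assay fluorescein entry 24 hours later, when leak should be consistent and mortality negligible. Keep to the evening, since morning treatment has little effect on cortical or hippocampal permeability. The leak accompanies lasting brain inflammation, although why repetition helps is unknown.

This schedule rests on limited evidence from two-month-old males, and laboratories do not all agree. Before adopting it, verify in a few animals that treated mice survive and take up more dye than vehicle controls injected at the same hours. It is unsuitable for large tracers and may not represent bacterial sepsis.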